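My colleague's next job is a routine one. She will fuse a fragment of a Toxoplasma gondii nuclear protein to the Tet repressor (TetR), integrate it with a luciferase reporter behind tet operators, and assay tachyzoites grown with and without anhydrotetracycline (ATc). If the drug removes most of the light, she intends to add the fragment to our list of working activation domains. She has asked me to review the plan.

Most people would start with that drug comparison, but ATc releases the whole fusion, so it cannot single out the fragment. In Plasmodium berghei blood stages, TetR alone can give about as much signal as a repressible fusion. This comparison is untested in Toxoplasma, so she should assume neither silence nor activity. I recommend adding a single-copy TetR-only line with the same locus, promoter and reporter, and assaying it beside wild type and the fusion, each with and without ATc. She should list the fragment only if its untreated signal significantly exceeds untreated TetR alone.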